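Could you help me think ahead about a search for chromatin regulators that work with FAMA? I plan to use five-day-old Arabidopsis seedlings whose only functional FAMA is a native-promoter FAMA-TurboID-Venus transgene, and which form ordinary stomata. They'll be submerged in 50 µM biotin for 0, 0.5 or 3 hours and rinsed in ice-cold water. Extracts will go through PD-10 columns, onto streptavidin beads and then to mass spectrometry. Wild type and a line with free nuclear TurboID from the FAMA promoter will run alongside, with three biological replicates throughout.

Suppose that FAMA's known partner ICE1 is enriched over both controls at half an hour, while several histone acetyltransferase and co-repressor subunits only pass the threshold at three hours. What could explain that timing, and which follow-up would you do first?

Let's start with what TurboID assumes. It was established largely in cultured mammalian cells, which are warm, accessible to biotin and easily washed. Our seedlings are cooler, have a cuticle, make biotin and retain what they soak up. However, TurboID works at room temperature, the zero point measures endogenous labelling, and PD-10 removes free biotin. ICE1 appearing early suggests delivery is adequate.

Now we draw two rising curves. ICE1 dimerises directly with FAMA, so it should cross the threshold quickly. A subunit that is scarce, farther away, briefly bound or short of exposed lysines climbs more slowly, especially when our bait occupies so few cells.

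Could three hours simply label the whole nucleus? Background will rise, but the free TurboID line, matched for time, should absorb most of that. Neighbours on FAMA-bound chromatin could still pass, so we can claim proximity only.

The likeliest explanation is therefore slow accumulation of label on real but indirect or low-occupancy partners, with no need for late recruitment. We would first check that their intensities rise across the time course relative to free TurboID. Our first experiment would then be pairwise yeast two-hybrid tests against both FAMA and ICE1, using the candidates as bait and checking autoactivation. Positives go on to confirmation in plants and stomatal genetics, while negatives may still be bridged partners.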